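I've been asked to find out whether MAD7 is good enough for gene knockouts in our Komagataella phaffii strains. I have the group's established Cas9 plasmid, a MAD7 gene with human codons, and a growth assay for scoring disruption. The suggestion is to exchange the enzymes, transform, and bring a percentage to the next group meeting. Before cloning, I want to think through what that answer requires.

A quick exchange could make me blame MAD7 for a failure caused by the SV40 nuclear localization signal left over from Cas9. I might report a tenth of what the enzyme can do. Following up with host codon optimization could deepen the mistake, since that can wipe out editing and thin the plates.

My lead design will therefore end in a single signal taken from K. phaffii Set7. I'll make an SV40 twin, and repeat the pair with whatever other coding sequences I can get, because neither choice can be judged alone. Set7's advantage hasn't been shown broadly, so the twins matter.

I'll run the panel against GUT1 with two guides, matched across constructs. Each needs a 21-nucleotide spacer next to a motif opening with three thymines. From each transformation I'll log the colony count and patch 40–70 random clones onto glycerol, scoring poor growers as disrupted.

My verdict will wait for sequenced frameshifts at other loci. Even well-configured MAD7 tends to trail Cas9, which I'd keep for routine work wherever licensing and target sites permit.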